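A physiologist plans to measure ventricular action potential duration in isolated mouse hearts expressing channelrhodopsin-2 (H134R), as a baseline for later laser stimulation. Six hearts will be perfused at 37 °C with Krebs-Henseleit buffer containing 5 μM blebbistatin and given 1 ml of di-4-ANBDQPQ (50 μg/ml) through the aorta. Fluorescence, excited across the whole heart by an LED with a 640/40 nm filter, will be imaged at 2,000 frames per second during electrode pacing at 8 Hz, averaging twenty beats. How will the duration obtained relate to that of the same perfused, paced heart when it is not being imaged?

The optical duration should closely match that of the same heart when it is not being imaged. This would fail if the excitation light opened channelrhodopsin-2, since a sustained inward current would depolarise the cells and delay repolarisation. However, the H134R channel responds best near 470 nm and negligibly beyond about 580 nm, while the filter passes roughly 620 to 660 nm. Imaging therefore produces no meaningful photocurrent. Blebbistatin, dye, temperature and pacing are the same in both conditions, and 0.5 ms frames readily resolve an action potential lasting tens of milliseconds. The two durations will be essentially equal, giving a valid baseline for later laser stimulation.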